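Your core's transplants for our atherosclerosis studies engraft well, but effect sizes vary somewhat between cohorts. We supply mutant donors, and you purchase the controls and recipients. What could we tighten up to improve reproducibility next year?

The first thing I'd change is the control donors: send us wild-type littermates of your mutants, matched for age and sex. Purchased controls can differ from your colony in substrain, residual background and microbiota, which can shift lesion size independently of the mutation. If you breed homozygotes, start heterozygous crosses now, and meanwhile SNP-type the line so we can buy the closest match.

At our end, we should fix the recipient vendor, barrier room, age, sex and acclimatisation period. Together, we should use at least three donors per genotype, mix groups within cages, and keep the diet, recovery interval and weeks on diet constant.

Score lesions blind and include cohort in the analysis. Also plot previous cohorts' effects with confidence intervals, since modest variation may just be sampling noise.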